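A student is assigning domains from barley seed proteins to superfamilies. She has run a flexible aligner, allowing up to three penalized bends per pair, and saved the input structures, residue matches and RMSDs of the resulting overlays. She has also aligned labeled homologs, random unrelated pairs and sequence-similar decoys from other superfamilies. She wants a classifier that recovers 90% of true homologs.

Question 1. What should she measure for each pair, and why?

Answer. She should keep the residue matches and measure RMSD after one rigid superposition of the original structures. Her saved values describe fragments that were moved independently. Because unrelated domains contain similar short fragments, those moves greatly improve decoy fits as well, concealing differences in overall layout. Even three penalized bends leave room for this.

Question 2. How does she get from her files to a classification?

Answer. She takes the N matched pairs, preferably from before any final extension under a rigid distance cutoff, which would shift both length and RMSD. Ignoring the fragment transformations, she reads their Cα positions from the input files and subtracts each domain's matched-atom centroid to obtain column vectors aᵢ and bᵢ.

She forms H = Σ bᵢaᵢᵀ, computes the singular value decomposition H = USVᵀ, and sets R = V diag(1, 1, det(VUᵀ)) Uᵀ. Then RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). She rejects no outliers, since badly placed matches help expose decoys.

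Her score is s = RMSD − mN, with low values favoring homology. On training pairs, she picks the m and threshold that reject the most negatives while retaining 90% of homologs. For a p-value, she standardizes s by the mean and standard deviation of the random pairs and takes the lower normal tail, provided a normal distribution fits.

Question 3. How should she check the result?

Answer. Over identical residues, her new RMSDs should generally exceed the bent ones. The size of the gain in discrimination is uncertain, so she should compare both versions' true negative rates at equal sensitivity on held-out superfamilies. Hard decoys need their own tally, because random pairs flatter performance. She should inspect suspected large hinge motions and consider scoring those domains separately. Whether these features can exclude unrelated proteins with the same fold is not established.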